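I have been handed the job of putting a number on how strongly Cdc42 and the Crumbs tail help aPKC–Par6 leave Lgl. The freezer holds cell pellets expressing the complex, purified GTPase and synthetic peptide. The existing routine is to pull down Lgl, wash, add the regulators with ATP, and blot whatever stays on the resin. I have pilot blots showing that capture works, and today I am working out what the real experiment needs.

A quick run would tell me that the regulators hardly matter, and that would be wrong. In cells, the kinase probably sits on Lgl holding ADP from its first phosphorylation, and the regulators seem to help that ADP leave. My washed material will act mostly empty. ATP can enter at once and clear most of the kinase in a few minutes, even when chilled.

So I need to put the slow step back. I will equilibrate the resin with 10 µM ADP and 10 mM MgCl2 in buffered saline, trying 10–15 minutes without a washout, though both choices need checking. After cooling to 16 °C and saving a starting sample, I will add Cdc42 Q61L, GTPγS and peptide, then 100 µM ATP straight away. I will follow kinase per unit of Lgl for 15 minutes and compare initial slopes with ATP alone.

Since the ADP explanation comes from kinetics rather than direct measurement, my first test will be ATP on loaded and unloaded resin. If loaded resin still drops quickly, I will load longer or raise the ADP.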